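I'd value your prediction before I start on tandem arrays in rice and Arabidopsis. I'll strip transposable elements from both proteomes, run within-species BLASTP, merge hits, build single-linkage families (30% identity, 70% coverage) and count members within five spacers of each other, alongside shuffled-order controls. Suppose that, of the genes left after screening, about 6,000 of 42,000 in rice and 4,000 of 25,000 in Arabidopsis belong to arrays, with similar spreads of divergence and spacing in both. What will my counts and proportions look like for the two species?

Let's put the two fractions side by side. Rice gives us 6,000 out of 42,000, or 14.3%, and Arabidopsis gives us 4,000 out of 25,000, or 16%. Rice has 1.5 times as many array genes, but about 1.7 times as many genes overall.

Could our cutoffs reverse that order? Rice would need about 720 extra array genes to draw level, or we would have to recover about 12% more of its true members, in relative terms, than we do for Arabidopsis. Tightening identity or spacing could certainly shift both totals by that much. But with similar spreads of divergence and spacing, we lose about the same share from each. If we recover 90%, we get 5,400 and 3,600, or 12.9% and 14.4%, and the order holds.

Next we ask whether chance neighbours could swamp the signal, especially if single linkage builds large families. Allowing five spacers gives each gene twelve neighbouring positions. For a family of ten, the chance of finding a relative there is roughly 0.3% in rice and 0.4% in Arabidopsis. For a family of 100, it is roughly 3% and 5%. We approach saturation only with families in the thousands, and the 70% coverage rule, applied to both proteins, limits that sort of chaining. Most genes belong to small families, so we might expect a background of roughly one or two percent, which the shuffles will measure. It may slightly favour Arabidopsis, but is unlikely to decide the order.

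We should therefore see about 6,000 array genes in rice and 4,000 in Arabidopsis, give or take missed divergent copies and a few hundred chance neighbours. Rice will have the larger count, while Arabidopsis will have the slightly higher proportion, about 16% against 14%, with both far above their shuffled controls.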